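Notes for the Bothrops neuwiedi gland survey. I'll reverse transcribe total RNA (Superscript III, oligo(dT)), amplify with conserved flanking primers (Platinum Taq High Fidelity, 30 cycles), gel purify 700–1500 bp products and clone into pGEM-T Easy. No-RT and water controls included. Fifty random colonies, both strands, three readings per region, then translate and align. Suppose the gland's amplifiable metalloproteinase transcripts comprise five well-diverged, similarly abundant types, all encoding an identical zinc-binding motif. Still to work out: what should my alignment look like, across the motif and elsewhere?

The obvious expectation is five sequence groups of roughly ten clones each, differing at many positions but sharing the same HEXXHXXGXXH zinc-binding motif. Fifty colonies make missing a type very unlikely if all amplify comparably.

Copying artefacts could blur this. Reverse transcription and 30 PCR cycles will introduce roughly a few errors per ten thousand bases, and rereading a clone cannot remove them. However, the motif spans only 33 bases, or 1,650 across all clones, so I expect roughly zero or one altered motif. Elsewhere, scattered single-clone substitutions will be tiny beside the differences between types. Template switching may also produce some chimeras, recognisable because they match one group and then another, but these will still carry the shared motif. I will not count isolated variants or mosaics as new types.

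The expectation holds. The alignment should show an essentially invariant zinc-binding motif within five clearly distinct groups, with near identity inside each group and substantial differences between groups outside the motif.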